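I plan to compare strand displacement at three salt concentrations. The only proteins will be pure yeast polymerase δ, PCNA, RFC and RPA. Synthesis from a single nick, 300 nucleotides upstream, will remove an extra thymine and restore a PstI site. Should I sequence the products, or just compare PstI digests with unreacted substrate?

A digest identifies products only by length, so anything else breaking at that spot would swell the count. That happens with this substrate in mismatch repair assays. PstI nicks the insertion-free strand, Mlh1-Pms1 nicks the other within about five nucleotides, and unrepaired molecules come apart as though repaired.

The false break needs both cuts, however. Your mixture has no endonuclease to supply the second, and the starting nick is far too distant for the intervening duplex to separate.

Use the digest. Clean up the DNA, cut with PstI and a linearizing enzyme, and compare percent cleaved across the salts, with unreacted substrate as your blank.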